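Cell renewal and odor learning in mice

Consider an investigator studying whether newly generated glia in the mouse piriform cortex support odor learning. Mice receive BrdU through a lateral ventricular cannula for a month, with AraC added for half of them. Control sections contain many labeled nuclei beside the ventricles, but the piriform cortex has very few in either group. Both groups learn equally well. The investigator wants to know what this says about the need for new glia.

Such counts arise from two events: a cell copies its DNA, and enough BrdU is present at that place and time to mark it. AraC likewise acts only where it meets dividing cells. Drugs entering tissue from a ventricle are probably cleared before traveling far. In rats, even four weeks of infusion acts mainly on periventricular progenitors and appears to miss lateral structures. The piriform cortex lies far to the side, so sparse labeling and normal learning could both reflect a lack of exposure.

Begin by asking where the target's progenitors divide. If they divide far from the ventricles, or their location is unknown, assume that the infusion misses them until shown otherwise.

Next, move BrdU out of the pump and give it intraperitoneally to both groups throughout treatment. A customary range in rats is 50–200 mg/kg once daily. For mice, establish the lowest dose that yields dependable counts without compromising growth. Each injection captures only some divisions, so the counts are relative.

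Then test the inhibitor, which still has the same distance to travel. Before any further learning experiments, compare AraC and vehicle animals given systemic BrdU. Count the piriform cortex and a periventricular positive control, and calculate for each:

Knockdown = 1 − (mean AraC count ÷ mean vehicle count).

Knockdown at both sites permits the main experiment. Its absence at both calls for checking delivery and dose. Knockdown confined to the control indicates a working pump that probably misses the cortical progenitors. The options then are local infusion, with its own validation, or a different target.

Normal learning becomes informative only once cortical knockdown is demonstrated. Impaired learning also needs care, since ventricular AraC affects several regions. The evidence on reach is qualitative, comes from rats and defines no safe distance, so the two-site comparison must settle the matter in mice.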